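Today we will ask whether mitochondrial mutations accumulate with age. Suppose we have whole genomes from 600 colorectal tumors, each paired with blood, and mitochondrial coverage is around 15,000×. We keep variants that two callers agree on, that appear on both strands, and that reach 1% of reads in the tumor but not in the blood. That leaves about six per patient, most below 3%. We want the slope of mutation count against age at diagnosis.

Before fitting that line, question those counts, because they could be inflated severalfold. Depth reduces sampling noise, but systematic errors can fool both callers, appear on both strands and fall just short in blood. So plot substitution spectra for calls at 1–2%, 2–3% and 3–5%, and compare them with calls above 5%. Outside the control region, real mutations are mostly heavy-strand C>T and light-strand T>C. Excess T>G warns of artifacts. Run your regression on calls above 5%, accepting some real losses, unless every lower bin you add matches their spectrum.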